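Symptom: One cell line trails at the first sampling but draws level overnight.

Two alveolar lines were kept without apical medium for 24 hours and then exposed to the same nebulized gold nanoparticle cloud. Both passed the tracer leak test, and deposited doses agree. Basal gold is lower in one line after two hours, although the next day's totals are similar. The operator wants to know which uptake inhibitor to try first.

Possible cause: The trailing line may maintain deeper surface liquid. The same deposit is then more dilute and has farther to travel. Neither dose checks nor leak tests detect this, so postpone the inhibitors.

Check: Prepare roughly ten unused inserts of each line on the original schedule. When you would normally expose them, withdraw and measure their surface liquid without washing. Multiply microliters by 10 and divide by the area in cm² to obtain micrometers. Pipetting is unreliable under about 10 µm, so record a ceiling or image confocally. Add the nebulized depth. Initial concentration in µg/mL equals 10 × dose (ng/cm²) / combined depth (µm).

Repeat the exposure, assaying surface liquid (two rinses), cells and basal medium individually, both early and late. Prolonged apical retention in the deeper culture, followed by catching up, points toward the liquid. Similar depths make this cause unlikely.

Remedy: Bring both cultures to the same depth, repeat the leak test and expose again. Evidence for this mechanism is limited, so do not rescale the data by the depth ratio. Pursue cellular explanations if the delay persists.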